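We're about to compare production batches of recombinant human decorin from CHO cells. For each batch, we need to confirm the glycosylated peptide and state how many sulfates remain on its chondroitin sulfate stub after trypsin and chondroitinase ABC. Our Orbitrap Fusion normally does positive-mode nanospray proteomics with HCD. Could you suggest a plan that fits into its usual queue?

Your usual polarity will serve for both answers. Confirm the peptide by HCD, then count sulfates by fitting the intact precursor within 10 ppm, allowing 79.9568 Da each and discounting any phosphate. Fragments would understate every batch, since HCD dislodges much of the sulfate that largely survives the spray.

Write "at least" on the batch sheets until you have compared chromatograms of forms one sulfate apart. Drop that wording if the lighter form is minor or separately eluting. Otherwise, reinject with milder source settings, keeping the counts if its share holds and adopting those settings if it falls.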